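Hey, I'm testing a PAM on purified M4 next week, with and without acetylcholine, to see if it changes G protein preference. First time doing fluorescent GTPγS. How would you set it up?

I'd use BODIPY-FL-GTPγS and start by comparing Gi1 with GoA, using the same Gβγ. Both couple well to M4 and brighten the probe as it binds. Use receptor in nanodiscs if you have it, although LMNG/CHS is workable for a first pass.

Start with 50 nM receptor, 250 nM heterotrimer and 100 nM probe in 20 mM HEPES pH 7.5, 100 mM NaCl, 5 mM MgCl2 and 1 µM GDP. For detergent samples only, include 0.005% LMNG with 0.0005% CHS. Use 20 µL in black, nonbinding 384-well plates, with DMSO matched at 1% or less. Preincubate proteins and ligands for 20 minutes at 25°C, add probe, and immediately read every 20 seconds for 45 minutes at about 485 nm excitation and 520 nm emission.

Spend the first day getting a clear difference between vehicle and 100 µM freshly diluted acetylcholine. Try 0, 0.1, 1 and 10 µM GDP, since Go has faster basal exchange and may need more. If the response is small, increase the receptor. Check that 10 µM atropine blocks the response to a submaximal acetylcholine concentration.

Then run vehicle, acetylcholine at its EC20, 10 µM PAM, and both together, in triplicate, with saturating acetylcholine as the reference. Include receptor-free wells with and without PAM to catch fluorescence artefacts and direct G protein effects. Follow with acetylcholine curves from 1 nM to 1 mM at 0, 0.1, 1 and 10 µM PAM, on three separate days. Start only a few columns at a time so you catch the early slope.

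Fit initial rates, subtract receptor-free rates, and normalise to acetylcholine's maximum for each G protein. A change in preference means the PAM shifts log(Emax/EC50) more for one than the other. Activity with PAM alone indicates allosteric agonism.

If you use detergent and one G protein's response drops out under one ligand condition, repeat the panel in nanodiscs or bicelles before calling it a change in preference. The lack of a bilayer can sometimes remove one response while the others look normal. If lipid restores it, the loss depended on the environment.

If the signal stays poor, try GTPase-Glo or radiolabelled GTPγS. For Gz, which exchanges slowly, cellular BRET is easier.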